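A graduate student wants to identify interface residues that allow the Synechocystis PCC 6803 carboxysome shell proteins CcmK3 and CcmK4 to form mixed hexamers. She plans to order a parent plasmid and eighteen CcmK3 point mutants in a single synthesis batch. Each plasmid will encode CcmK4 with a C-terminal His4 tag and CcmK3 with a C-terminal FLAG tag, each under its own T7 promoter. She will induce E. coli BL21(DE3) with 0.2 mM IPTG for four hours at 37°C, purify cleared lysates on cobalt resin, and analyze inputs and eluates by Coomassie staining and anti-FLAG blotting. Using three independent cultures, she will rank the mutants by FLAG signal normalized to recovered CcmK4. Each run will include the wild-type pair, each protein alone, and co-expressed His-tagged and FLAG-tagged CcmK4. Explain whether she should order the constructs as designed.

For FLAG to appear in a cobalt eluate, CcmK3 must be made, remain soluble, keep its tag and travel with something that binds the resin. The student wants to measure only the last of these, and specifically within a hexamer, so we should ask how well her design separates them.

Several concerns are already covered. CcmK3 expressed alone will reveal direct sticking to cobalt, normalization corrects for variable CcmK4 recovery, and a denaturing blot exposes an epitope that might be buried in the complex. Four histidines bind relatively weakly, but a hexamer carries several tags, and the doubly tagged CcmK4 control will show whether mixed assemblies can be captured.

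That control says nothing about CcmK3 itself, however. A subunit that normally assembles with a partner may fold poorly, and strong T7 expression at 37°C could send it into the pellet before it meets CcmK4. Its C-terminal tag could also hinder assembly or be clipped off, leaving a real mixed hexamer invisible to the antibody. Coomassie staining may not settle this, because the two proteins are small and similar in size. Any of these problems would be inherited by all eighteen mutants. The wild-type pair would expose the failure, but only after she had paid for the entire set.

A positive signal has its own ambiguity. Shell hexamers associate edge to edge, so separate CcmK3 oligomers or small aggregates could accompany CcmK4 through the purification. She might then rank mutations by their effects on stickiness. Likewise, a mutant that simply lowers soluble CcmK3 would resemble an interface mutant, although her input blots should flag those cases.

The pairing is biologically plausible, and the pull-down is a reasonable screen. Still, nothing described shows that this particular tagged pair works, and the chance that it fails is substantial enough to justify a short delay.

Would a working parent be good enough, though? Ranking eighteen mutants requires a signal that can fall by degrees and remain measurable. The tag on CcmK4 could be clipped or interfere with mixing just as the one on CcmK3 could, and she has placed both at the C-terminus without comparing alternatives. Tested alone, that design might give a faint band that she accepts as the natural limit of the interaction, when moving one tag would greatly strengthen it.

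She should hold the mutants and compare the four combinations of N-terminal and C-terminal tags on the wild-type pair, keeping His on CcmK4 and FLAG on CcmK3. Run beside her mixed-tag CcmK4 control, these will show which gives well-recovered, undegraded bait and the strongest full-length partner band. Size exclusion of the best eluate can then check that CcmK3 travels at hexamer size and is not simply carried along in aggregates. That construct should become the parent for the synthesis batch.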